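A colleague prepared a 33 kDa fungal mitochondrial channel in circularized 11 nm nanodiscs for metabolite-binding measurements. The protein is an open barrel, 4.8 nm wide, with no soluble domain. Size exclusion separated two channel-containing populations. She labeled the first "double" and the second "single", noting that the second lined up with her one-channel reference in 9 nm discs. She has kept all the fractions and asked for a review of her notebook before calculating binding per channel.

The labels may be backwards. Inside a closed belt, a second barrel takes the place of lipid, which can make the disc more compact and delay its elution. The assignment should be redone as follows.

1. Compare the widths. Subtracting 2 nm from the disc diameter leaves a 9 nm bilayer. Two barrels need 9.6 nm, so a pair should force an oval, lipid-poor shape.

2. Estimate the lipid count with N = 2(A − nP)/a. The area inside the belt, A, is about 64 nm². The footprint including the pore, P, is about 18 nm², n is the number of barrels, and a is 0.6 nm² per lipid. This gives roughly 150 lipids with one barrel and 90 with two, and deformation lowers the latter further. The second barrel adds 33 kDa but removes at least 40 kDa of lipid.

3. Relabel provisionally. With so much lipid lost and nothing added outside the membrane, the first peak becomes "single" and the second "double". The match to the reference should carry no weight, because pairs in a larger scaffold can co-elute with singles in a smaller one.

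4. Count directly. She should keep the pools apart and count barrels in cryo-EM class averages of each. Calibrated gel densitometry provides a cross-check, with n equal to twice the channel-to-scaffold molar ratio. Total particle masses may be too similar to help.

5. Inspect the reference. Discs can shrink below their nominal size, so she should measure its diameter and look for lipid density. She should also check the channel's internal features, since a tight belt may alter conformation.

The reversed order is not established across proteins and scaffolds, and the lipid explanation is inferred from structures and geometry. Her own counts should decide the final labels before she calculates any binding values.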